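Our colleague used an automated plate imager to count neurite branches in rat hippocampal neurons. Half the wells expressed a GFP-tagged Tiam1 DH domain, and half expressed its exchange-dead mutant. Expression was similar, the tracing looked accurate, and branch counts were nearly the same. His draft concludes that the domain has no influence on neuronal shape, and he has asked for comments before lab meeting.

Repeat the plate with GFP-only wells, and divide both groups' branch counts by the GFP count. Keep growth factors and fixation times identical. The present design cannot distinguish two inert constructs from two that promote branching equally.

The latter is plausible because a DH domain also binds myosin II, which inhibits Dbl-family exchange factors. Disabling catalysis can leave that binding intact, allowing either fragment to push endogenous enzymes off their inhibitor. Experience elsewhere is mixed, so this needs testing in your cultures.

Should both groups exceed GFP, measure active over total Cdc42 and Rac1. A dead βPIX fragment can elevate Cdc42-GTP, but that should not be presumed for Tiam1. Next, immunoprecipitate endogenous Tiam1 using an antibody that misses the DH region, and look for proportionally less myosin IIB. Add a blebbistatin arm to the biochemistry, starting with 50 µM for 30–60 minutes.

Dissociation could also be downstream of Cdc42. See whether it remains with dominant negative PAK1, and whether depleting exchange factors, perhaps in combination, dampens the response.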